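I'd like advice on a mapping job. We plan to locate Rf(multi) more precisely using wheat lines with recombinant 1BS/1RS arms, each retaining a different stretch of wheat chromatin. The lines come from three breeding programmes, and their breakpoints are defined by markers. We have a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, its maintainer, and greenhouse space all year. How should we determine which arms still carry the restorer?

Mapping of this kind reads a missing function as a missing piece of DNA. But each piece enters the test along with the rest of its donor's genome, and a function can fail to show even when its gene is present. One such false negative can move an entire interval.

You'll naturally begin by crossing each line onto the tester. An arm that has lost the locus should give a sterile F1, but so may an arm that retains it, and you would then exclude the very segment that holds the gene. Fertile hybrids in wheat cytoplasm can't distinguish those cases.

So don't score Rf(multi) as absent from a nearly sterile F1. A single copy that gives almost no seed there can give the usual 2 or so seeds per spikelet after backcrossing. This is known from only a little material, and although background may contribute, the cause hasn't been identified.

Use every sterile F1 as a female with your 1RS.1BL maintainer. Pick out progeny carrying the recombinant arm with your markers, expecting about half. Bag their heads and count seeds per spikelet plant by plant, with a known single-dose restorer, the tester and wheat-cytoplasm controls beside them. Arms that reach the single-dose level carry the restorer. Arms that truly lack it should stay sterile, and you should confirm that in further backcrosses and with a second tester before letting them set a boundary.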